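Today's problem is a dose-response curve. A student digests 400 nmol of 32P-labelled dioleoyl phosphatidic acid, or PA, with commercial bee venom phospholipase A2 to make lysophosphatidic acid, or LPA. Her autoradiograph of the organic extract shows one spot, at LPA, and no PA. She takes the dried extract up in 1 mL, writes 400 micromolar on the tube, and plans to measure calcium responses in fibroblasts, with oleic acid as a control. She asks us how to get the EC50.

Her EC50 can only be as good as the number on that tube, and she has not measured it. Commercial bee venom enzyme can convert some LPA to monoglyceride, probably through a contaminating phosphatase. The radioactive phosphate leaves in the water, while unlabelled monoolein stays in the chloroform. Her film would look just as clean either way. The evidence is qualitative and the phosphatase is inferred, so I cannot give you a correction factor. She must test her lot.

First, she runs a pilot time course with a no-enzyme control, ideally including glycerol-labelled PA so that dephosphorylated products stay visible.

Second, she counts the input and both extraction phases. Some LPA may stay in the water, so she separates it from inorganic phosphate by butanol re-extraction or chromatography.

Third, she calculates f, which is phosphate counts in the digest minus those in the control, all divided by input counts. If all the PA passed through LPA, she has 400 × (1 − f) nmol of LPA, 400 × f of monoolein and 400 of oleic acid, before extraction losses.

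Fourth, she runs a plate in hexane/diethyl ether/acetic acid, about 60:40:1, with monoglyceride, diglyceride and fatty acid standards, and stains it with primuline. Diglyceride would suggest that PA is losing phosphate too.

Fifth, if monoolein accumulates, she digests more briefly or uses less or purer enzyme. Since this is going onto cells, she isolates the LPA by preparative TLC and rechecks it by staining. Her oleic acid control cannot account for monoolein.

Finally, and most importantly, she measures the recovered LPA by phosphate assay, or divides its counts by the PA's decay-corrected specific activity, which the surviving LPA retains.

Now she can fit response against measured concentration. Had she trusted an overstated stock, every dose would have been overstated, and LPA would have looked less potent than it is.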